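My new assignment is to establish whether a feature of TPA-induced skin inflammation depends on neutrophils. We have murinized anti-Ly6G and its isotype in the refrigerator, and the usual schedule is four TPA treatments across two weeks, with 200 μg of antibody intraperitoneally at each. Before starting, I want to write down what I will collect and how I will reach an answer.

I should get absolute counts of monocytes as well as neutrophils. This antibody wipes out nearly every neutrophil in TPA-treated mice, but it leaves them with more blood monocytes too. If I only document the loss, I'll be treating two changes as one.

That means sampling blood 24 hours after each injection and skin at the finish, always alongside inflamed isotype animals. I need beads in the digest, because proportions shift automatically when a large population goes. I also need a gate that doesn't rely on Ly6G, or antibody-coated survivors could escape notice.

Should neutrophils disappear and monocyte numbers match tightly, I can stay with this regimen. Should monocytes increase anywhere, I'll repeat the schedule with 200 μg of rat 1A8 against its own isotype. It gives no detectable monocyte gain here, at the price of less complete depletion. I'll recheck both populations, especially in the final skin, since the mice may neutralize a rat protein.

The same phenotype under both would make extra monocytes a poor explanation. Different answers would mean trying genetic neutropenia before concluding anything. I'll order the beads and rat antibodies today.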